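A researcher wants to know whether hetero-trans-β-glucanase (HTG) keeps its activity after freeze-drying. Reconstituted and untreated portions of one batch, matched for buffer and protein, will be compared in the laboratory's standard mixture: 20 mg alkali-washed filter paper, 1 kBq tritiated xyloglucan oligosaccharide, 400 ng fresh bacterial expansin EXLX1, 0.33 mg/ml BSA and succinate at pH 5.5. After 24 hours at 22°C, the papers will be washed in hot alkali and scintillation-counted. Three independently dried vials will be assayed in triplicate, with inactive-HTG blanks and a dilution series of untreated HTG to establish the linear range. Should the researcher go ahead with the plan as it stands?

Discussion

The assay works because HTG cleaves cellulose and joins the cut chain to the tritiated oligosaccharide, converting soluble label into label covalently attached to paper. The comparison is valid if retained counts reflect that reaction and respond to the amount of active enzyme.

First, consider whether label could stay on the paper without transfer, or leave despite it. Xyloglucan oligosaccharides bind cellulose weakly, hot alkali removes adsorbed material, and the inactive-HTG blanks measure what remains. Prewashing the paper with alkali also strips most hemicellulose that might act as a competing donor. Some short labelled products may dissolve in the final wash, but that loss should be proportionally similar for both portions.

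Next, consider the expansin. EXLX1 can make cellulose more accessible and so raise the signal, but it is not expected to form the covalent product itself. It is added fresh and equally to every tube, so it never experiences the drying, and any background it contributes appears in the blanks. BSA likewise could conceal or exaggerate a difference if only one sample received it, because dilute enzyme is readily lost to surfaces. Here it is common to all reactions, and buffer and protein are matched.

The strongest candidate for a misleading result is the 24-hour endpoint. If accessible donor sites or labelled acceptor ran short, a half-dead preparation could give nearly the same counts as an intact one. The dilution series tests precisely this, showing where counts track enzyme quantity and allowing the dried samples to be expressed as equivalents of untreated HTG. Three separately dried vials capture variation in the treatment, while the triplicates capture assay scatter.

None of these considerations leaves a gap large enough to affect the stated question. The researcher should go ahead as planned, and can be confident that readings within the linear range will give a fair measure of how much cellulose-to-xyloglucan activity this batch retains after freeze-drying.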